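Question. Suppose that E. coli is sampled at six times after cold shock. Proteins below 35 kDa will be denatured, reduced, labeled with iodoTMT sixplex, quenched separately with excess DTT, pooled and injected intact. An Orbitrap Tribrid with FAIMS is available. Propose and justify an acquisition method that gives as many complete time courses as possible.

Model answer. Cross-labeling in the pool is not a concern, because each reaction is quenched before mixing.

The difficulty is that every useful result requires two different products from the same starting material. If these form under different conditions, optimizing for one sacrifices the other, and inspecting only the successes conceals the loss.

The products here are backbone fragments and reporter ions, and in intact proteoforms the reporters need far more energy. A peptide-style stepped HCD scan at 30/40/50% would give many identifications and plausible ratios, yet full time courses for only about a quarter of the cysteine-containing proteoforms.

Each precursor should therefore receive a CID scan at 25% normalized energy to identify it and an HCD scan at 80% to quantify it. This costs around 30% of identifications but roughly doubles completeness, although only to about 60%. Treat the energies as starting points, tune them in a pilot for the number quantified, and retain only cysteine-containing proteoforms with all six reporters.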